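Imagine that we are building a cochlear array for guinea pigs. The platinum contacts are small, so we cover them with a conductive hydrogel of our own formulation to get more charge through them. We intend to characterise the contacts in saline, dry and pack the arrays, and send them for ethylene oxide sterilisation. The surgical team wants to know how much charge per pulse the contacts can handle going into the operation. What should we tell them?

It is tempting to read out whatever we measured before packing. But think about what the surgeon will actually hold: a coating that has since been dried and gassed. For PEDOT/PVA-taurine on platinum ring arrays, pulsed in saline at 100 microseconds, we know that the charge injection limit is lower after that treatment. Our formulation is different, so we have a reason to check before trusting a fresh reading.

Could we just confirm that charge storage capacity has held up? No, because in those coatings it looks the same at first, even though the injection limit has fallen. We have to pulse the contacts.

So give the arrays 24 hours in buffered saline, and record impedance and storage capacity. Then drive each contact with charge-balanced biphasic pulses, holding each phase at 100 microseconds. Look at the voltage where the cathodic phase finishes, and take away the access voltage, which is the immediate resistive step. What remains is the polarisation. Turn up the current until that reaches −0.6 V against silver/silver chloride. That current, times phase width, over geometric area, is your limit.

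Next, dry for 24 hours or longer, sterilise and aerate. Now comes the part to underline. Give the arrays a further full 24 hours in saline, and make all three measurements again. Average across the contacts of each array, and calculate after over before. That ratio tells us what processing costs our particular material.

Remember, too, that a cochlea is not a beaker. The team must recheck polarisation with the array in place, and any comparison they make needs matching pulse widths.

What, then, do we write on the sheet that goes to surgery? We write the limit measured after sterilisation and rehydration, and we mark it as the saline baseline.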